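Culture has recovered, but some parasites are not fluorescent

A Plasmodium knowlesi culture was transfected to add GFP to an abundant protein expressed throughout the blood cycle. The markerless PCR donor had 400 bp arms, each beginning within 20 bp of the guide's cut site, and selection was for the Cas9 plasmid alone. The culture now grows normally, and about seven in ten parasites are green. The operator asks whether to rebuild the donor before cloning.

Keep the donor and clone as usual. Arms of 400 bp become a handicap when they lie kilobases from the cut, as in a large deletion, where extending them to 800 bp can raise the edited fraction severalfold. These arms begin within 20 bp of the cut, so extra length would gain little. Some unedited parasites normally survive selection.

With p = 0.7, ln(0.05)/ln(1 − p) rounds up to three clones for a 95% chance of a positive. Grow a few extra by limiting dilution, and check both junctions and absence of the unmodified locus.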